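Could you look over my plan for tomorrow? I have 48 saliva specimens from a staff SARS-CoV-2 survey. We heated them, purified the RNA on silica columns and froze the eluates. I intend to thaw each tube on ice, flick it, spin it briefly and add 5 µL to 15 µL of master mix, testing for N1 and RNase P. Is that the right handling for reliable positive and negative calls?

Yes, go ahead. Mixing just before transfer can cause false negatives when heated saliva enters the reaction unextracted, probably because it lifts inhibitory particulates. Those samples should settle for at least five minutes, although laboratories report mixed results and anyone using that format should compare mixed and settled spiked samples. Your RNA went through columns, which left the saliva debris behind, so there is no sediment to avoid. Thaw, flick, spin and pipette as planned. Include your usual extraction blank, no-template control and positive control, and apply your validated cutoff.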